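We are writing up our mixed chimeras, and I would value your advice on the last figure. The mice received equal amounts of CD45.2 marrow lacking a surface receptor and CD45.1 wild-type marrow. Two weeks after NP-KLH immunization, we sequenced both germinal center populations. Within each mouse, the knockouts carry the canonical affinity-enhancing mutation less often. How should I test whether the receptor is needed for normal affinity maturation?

A quick paired test could label the knockouts defective when their wild-type neighbors have actually improved. Competition can change selection in those neighbors, raising their mutation frequency above normal.

Build your chimeras in parallel with a similarly sized group receiving CD45.2 wild-type littermate marrow. Keep the CD45.1 preparation, ratio, cell dose and immunization identical. Plot the mutation frequency per mouse for all four populations, and confirm that the two in control animals agree.

Next, compare CD45.2 with CD45.2 across groups, and CD45.1 with CD45.1. Give confidence intervals, treating animals as replicates and blocking by experiment. A CD45.2 drop supports a knockout defect under competition, whereas a CD45.1 rise means wild-type gain contributes. The control-corrected gap contains both. Consider CD45.1 unchanged only if its interval excludes an important part of that gap.

Such gains are documented for just one B cell receptor that I know of, and stricter selection is an unproven explanation, so see whether any shift repeats. For now, write that the mutation is less frequent relative to competing wild-type cells.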